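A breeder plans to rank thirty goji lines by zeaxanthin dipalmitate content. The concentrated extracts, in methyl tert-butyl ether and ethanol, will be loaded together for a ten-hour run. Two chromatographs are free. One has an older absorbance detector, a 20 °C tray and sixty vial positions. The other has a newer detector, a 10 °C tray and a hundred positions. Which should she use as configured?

Only one of these differences acts on the samples themselves: the temperature at which they wait. Cold is conventionally considered harmless, but it can remove one susceptible component from material that otherwise seems intact. The enzyme catechol 1,2-dioxygenase, for example, can lose activity in refrigerated crude extracts, for unknown reasons, so that a sound gene appears defective.

If the pigment is the susceptible component here, each line will be penalized according to its place in the queue, and excellent plants may be discarded for having run last.

Zeaxanthin dipalmitate is indeed susceptible, probably because so apolar a molecule slowly crystallizes. Even with the ether present, its signal drops roughly 11% an hour at 10 °C, whereas it is stable at 20 °C. She should use the first instrument and prevent oxidation with 0.1–0.2% butylated hydroxytoluene in the extraction solvent. Before ranking anything, she should follow her richest extract hourly for ten hours to check that its peak area stays level.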